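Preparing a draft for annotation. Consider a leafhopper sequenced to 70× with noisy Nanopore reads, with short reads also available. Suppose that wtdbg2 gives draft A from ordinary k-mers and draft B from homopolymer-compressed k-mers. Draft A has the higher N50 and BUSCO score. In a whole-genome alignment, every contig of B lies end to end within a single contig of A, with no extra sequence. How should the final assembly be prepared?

Pairs of drafts like these arise because wtdbg2 finds read overlaps from short seeds, which can be taken from the reads as written or after runs of identical bases have been collapsed. In one aphid sequenced with noisy reads, the two choices can recover different genes and break in different places. When a weaker draft holds sequence or joins that the stronger lacks, discarding it is a loss, and merging is worth trying.

Here the alignment rules that out. Since each contig of B fits inside one contig of A, B supplies no new sequence and bridges none of A's breaks. A merge would have nothing to draw on.

The ordinary procedure therefore applies. Map the long reads to A and polish with Racon for three rounds, remapping each time. Follow with three rounds of Pilon using the short reads. Run Purge Haplotigs with cutoffs chosen from the read-depth histogram, then assess completeness and duplication with BUSCO and short-read k-mers. Set B aside and take the polished draft A into annotation.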